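Skimming, I'd take a blank lung section from an inflammation-reporter mouse to mean that no cells responded. Yet carbon nanoparticles can inflame the lung without visible reporter staining. The stain is probably too insensitive, and a bright endotoxin control vouches only for strong responses.

UltraID, an enzyme that tags its neighbours with biotin, can similarly seem dead in primary T cells given the brief pulse used for cell lines, possibly because other enzymes compete for biotin. More biotin for longer reveals labeling. Both protocols were fitted to easier subjects.

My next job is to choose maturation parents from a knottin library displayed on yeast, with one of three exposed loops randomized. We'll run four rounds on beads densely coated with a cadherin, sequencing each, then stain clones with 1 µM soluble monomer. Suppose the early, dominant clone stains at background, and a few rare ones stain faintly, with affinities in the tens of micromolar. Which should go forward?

One customary concentration would be judging candidates that hardly respond to it, and anything weaker would vanish. My monomer stain corresponds to the short biotin pulse, while bead enrichment is independent evidence, like the inflammation. Beads allow many simultaneous contacts, so I could be rejecting a true binder. Unlike biotin, though, my protein may be impractical to supply at a high enough dose.

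On phage p8, when all hits are weak, an early, dominant clone that fails ELISA and SPR can be the best parent, given diversification before transfer to monovalent p3. For yeast that's only a suspicion. I'll keep the clone beside my best confirmed binder and see whether that peptide blocks its capture. I'll also select its single-position NNK variants for two rounds on coated and target-free beads. Real binding should give target-dependent recovery and preferences. If it does, I'll randomize the two untouched loops separately, staying with multivalent beads until descendants stain with monomer.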